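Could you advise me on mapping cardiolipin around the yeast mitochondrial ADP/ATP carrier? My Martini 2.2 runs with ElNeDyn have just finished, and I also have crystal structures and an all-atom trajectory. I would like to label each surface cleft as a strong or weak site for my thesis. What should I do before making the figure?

First check which way the bulky side chains in each cleft point. ElNeDyn secures only backbone beads, so an inward-facing ring can escape into the bilayer and alter binding while the fold looks perfect. Plot each tip-to-core distance against its value in your bead-mapped crystal structure. Where a residue stays outward against both your references, compare occupancy in inward and outward frames. If they differ, or inward frames are scarce, rerun from the correct orientation with that distance restrained for the entire simulation. The evidence comes from cholesterol on another protein family, so show both versions.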